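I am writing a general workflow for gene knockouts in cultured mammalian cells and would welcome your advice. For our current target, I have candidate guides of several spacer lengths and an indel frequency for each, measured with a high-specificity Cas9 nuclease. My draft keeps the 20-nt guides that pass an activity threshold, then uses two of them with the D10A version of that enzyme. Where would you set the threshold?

Your measurements come from a nuclease with one guide, but your knockouts will come from a nickase with two. No threshold transfers safely between them. A guide with little nuclease activity, including one longer or shorter than 20 nt, can make an effective nickase pair, so both of your filters could remove your best option.

Replace them with a direct screen. Write down all pairs on opposite strands with PAMs facing outward, up to around 100 bp apart, and try to give each guide several partners. Transfect these with your intended nickase on three independent occasions. Hold total DNA constant, and include non-targeting and single-guide wells. The latter are only controls, since one nick seldom causes knockout.

Read delivery near day 3 and knockout near day 10, then calculate (knockout fraction − background) / transfected fraction. Eliminate only guides whose pairs are all clearly beaten. Retest the front-runners and sequence across both nick sites.

The supporting evidence is narrow and does not promise that two inactive guides will work together, so let each target's screen decide. For future nickase projects, skip the nuclease round.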